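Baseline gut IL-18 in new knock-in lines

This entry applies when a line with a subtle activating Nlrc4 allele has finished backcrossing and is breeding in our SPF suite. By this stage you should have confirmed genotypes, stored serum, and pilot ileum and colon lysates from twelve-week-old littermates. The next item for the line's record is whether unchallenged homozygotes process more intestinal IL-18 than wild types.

1. Test the serum and lysates, but record matching tissue values as inconclusive. Gut commensals induce enough IL-18 to cover a subtle effect, even among littermates. Serum may still differ.
2. Unless the tissues already differ, request germ-free embryo rederivation. This is the decisive step, because it strips away most wild-type IL-18 while mutant-driven production can carry on. Antibiotics leave microbes behind.
3. Intercross heterozygotes in isolators and monitor by culture and 16S PCR, since contamination can restore the background.
4. Match both genotypes by age and sex across germ-free and SPF housing. Few data support generalizing between lines, and some phenotypes may need microbes.
5. Freeze flushed, weighed, whole segments, because epithelial preparations may show only precursor.
6. Assay all samples together per milligram of tissue, and blot mice individually. Only a stronger 18 kDa band supports increased processing, as immunoassays may also count precursor.
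7. Confirm the drop in germ-free wild types, then test whether the genotype gap is wider germ-free than SPF in each segment. This interaction checks for masking in your line.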